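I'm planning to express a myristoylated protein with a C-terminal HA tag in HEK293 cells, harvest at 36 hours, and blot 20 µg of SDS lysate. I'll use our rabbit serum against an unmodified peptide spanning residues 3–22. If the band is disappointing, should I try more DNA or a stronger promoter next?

You would be judging total output with a probe made against just one state of the product. Anything in another state may go uncounted. In fetal mouse ovaries, for instance, staining for TEX14 misses many young bridges between germ cells because they haven't acquired that marker yet. Your uncounted population could be the mature protein, making good expression look poor.

A serum like yours can almost entirely miss myristoylated protein, despite denaturation and an immunogen that excludes Gly2. The evidence is limited to one antiserum, so check before changing the transfection. Run dilutions of wild type beside a Gly2-to-alanine mutant and probe with both serum and anti-HA. If HA is strong for both but the serum favours the mutant, confirm modification by myristate labelling and measure expression with HA.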